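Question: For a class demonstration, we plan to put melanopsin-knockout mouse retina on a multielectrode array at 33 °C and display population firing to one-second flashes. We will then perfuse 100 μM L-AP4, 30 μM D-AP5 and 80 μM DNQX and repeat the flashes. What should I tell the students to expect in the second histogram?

Best answer: You are using antagonists as an off switch, and a receptor that is merely inhibited can pass enough signal for a sensitive measurement to pick up. In voltage recordings during long steps, mouse ganglion cells in such a cocktail, with 40 μM DNQX, can stay hyperpolarized and then burst at offset, probably through unblocked GluK1 receptors in the OFF pathway. Findings vary among labs, so people recording voltage should check with 1 μM ACET, which largely removes that response.

For this to mislead you, though, your readout has to register it. You are counting population spikes after brief flashes, and under those conditions AP4 with 80 μM DNQX can abolish detectable rod and cone responses without ACET. Use your three drugs as planned, and tell the students to expect the onset and offset peaks to vanish, though spontaneous firing may continue.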